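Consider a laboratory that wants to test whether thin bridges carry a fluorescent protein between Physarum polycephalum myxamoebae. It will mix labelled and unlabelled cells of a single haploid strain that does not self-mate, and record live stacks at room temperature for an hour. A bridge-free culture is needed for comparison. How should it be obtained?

Sexual fusion might seem the obvious source of false transfer, but this strain has no compatible partner in the dish.

The harder matter is that any inhibitor will act on a molecule, while the comparison requires the disappearance of a whole structure. Where other molecules might maintain that structure, successful inhibition can leave the supposed blank fully connected.

An actin drug is the natural choice for these bridges, and if they survived it, continued transfer would be wrongly credited to another route. There is a precedent among amoebae. In Dictyostelium, nanotubes form in 5 µM latrunculin A and become about 25-fold more numerous in 10 µM latrunculin B, possibly through microtubule support. Whether Physarum does this has to be checked.

The laboratory should therefore select its treatment by counting bridges. A reasonable starting point is 50 µM cytochalasin D, which clears detectable Dictyostelium tubes with or without latrunculin B. Run vehicle, cytochalasin, 10 µM latrunculin B and the combination at equal DMSO for 20–60 minutes. Examine them unfixed, using brightfield or a freshly added membrane stain. Accept a treatment only if bridges are demonstrable in another arm and it shows none in about 1,000 cells, which puts the approximate upper limit at 0.3 per 100 cells.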